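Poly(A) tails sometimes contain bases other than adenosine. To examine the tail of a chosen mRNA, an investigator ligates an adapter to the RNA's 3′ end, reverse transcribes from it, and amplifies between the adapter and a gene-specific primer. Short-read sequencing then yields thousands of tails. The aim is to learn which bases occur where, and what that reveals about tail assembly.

Before interpreting any pattern, measure the same transcripts at the same stage in independently prepared libraries, including one made without adapter-anchored, gene-specific PCR. Amplicons can show uridine about as often as adenosine at the first tail position when other methods find little. The cause is unknown, and reanalysis cannot exclude a bias that all the reads share.

Ribodepleted RNA-seq is an inexpensive check. Collect reads crossing from the UTR into the tail, and verify the boundary against the genome. For each method and position, divide the uridine count by the number of tails reaching that position. A few dozen junction reads can separate about half from a few percent.

Compare the presence, frequency and location of non-A bases separately for each transcript, report the counts, and interpret only what agrees. Describe unconfirmed enrichment as a possibly technical amplicon observation, without proposing a mechanism. Evidence on this discrepancy is too limited to supply a correction factor, and uridine can truly precede poly(A), so each system needs its own check.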